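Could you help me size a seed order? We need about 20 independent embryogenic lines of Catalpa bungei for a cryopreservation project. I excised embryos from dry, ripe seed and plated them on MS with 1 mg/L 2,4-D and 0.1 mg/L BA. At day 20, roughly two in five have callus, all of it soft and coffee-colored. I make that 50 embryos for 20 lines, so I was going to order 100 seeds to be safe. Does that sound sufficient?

A callus count includes tissue that will never make embryos. In mature C. bungei embryos, the brown growth produced by 2,4-D with little BA generally dies after transfer, so your current rate could mean no lines at all. Change the medium before sizing the order.

Start in darkness at 25°C on MS with 1.5 mg/L BA and 0.2 mg/L NAA. A little over half the explants should give green, compact callus, which is the tissue to save.

Move it into 16-hour days on DKW with 2.0 mg/L BA, 1.0 mg/L zeatin and 0.1 mg/L NAA. Expect just under half to turn yellow-green.

Put those pieces on 1.5-strength MS with 1.5 mg/L BA, 0.2 mg/L zeatin and 0.1 mg/L NAA, since they are unlikely to progress on DKW. Perhaps one in six will become embryogenic.

Together, that is about four lines per hundred explants. Allow 500 embryos, plus extra for contamination, counting pieces from one seed as one line. These rates rest on a single genotype, so take a small batch through to embryos first.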